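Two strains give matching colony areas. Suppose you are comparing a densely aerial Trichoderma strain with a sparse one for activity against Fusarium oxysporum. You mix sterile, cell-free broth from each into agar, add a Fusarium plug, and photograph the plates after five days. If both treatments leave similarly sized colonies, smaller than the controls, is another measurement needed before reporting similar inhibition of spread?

Measure the colony areas from your photographs and compare each treatment with controls containing uninoculated broth. Percent inhibition is 100 × (control area − treated area) / control area. Overhead images can mislead when living Trichoderma overgrows a colony, because they miss thickness and buried growth, and whole-colony qPCR is then needed before calling colonization equal. Your plates contain only cell-free broth, so there is no hidden colonization, however fluffy the source cultures are. If the replicates agree, report similar inhibition of spread at the concentration tested.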